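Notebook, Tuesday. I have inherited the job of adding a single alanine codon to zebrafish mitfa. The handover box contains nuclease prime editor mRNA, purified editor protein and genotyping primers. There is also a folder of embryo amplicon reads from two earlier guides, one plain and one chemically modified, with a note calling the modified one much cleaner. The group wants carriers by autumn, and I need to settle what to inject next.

The exact share of edited reads can grow just because faulty edits become rarer. So "cleaner" doesn't yet tell me whether those embryos held more of the allele I want.

I'll recount the reads in four bins: exact, imprecise insertion, indel only and unedited. Exact over everything is yield, and exact over the three edited bins is precision. Yield will decide both my guide and how many fish I raise.

If the modification is an abasic spacer, I expect less copied scaffold, better precision and roughly the same yield. It boosts exact insertion in human cells, but that hasn't detectably carried over to embryos, and nobody knows why. I mustn't pencil in scaffold reads as future successes.

The bigger question is whether either guide has a homology arm. If both are springRNAs, they leave the far junction to error-prone end joining. A pegRNA should do several times better, probably because its arm anneals and sets that junction.

For the order, I'll write out the PAM-containing strand and mark the cut. After the scaffold comes the reverse complement of about 13 bases immediately downstream, then that of my codon, then that of the 10–13 bases immediately upstream as the primer-binding site. I'll resist making it longer, which can cost yield, and have it synthesized with protected ends.

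I'll inject one-cell embryos and keep them at 32°C. The mRNA suits a single codon, giving similar yield to ribonucleoprotein with fewer indels. The protein can wait for a longer insert.

My expectations come from only a few loci, and the spacer could still help slightly. I'll therefore sequence about ten single embryos per design and score them the same way before filling tanks. Once the fish mature, I'll sequence offspring from each one, since transmission needs its own measurement.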